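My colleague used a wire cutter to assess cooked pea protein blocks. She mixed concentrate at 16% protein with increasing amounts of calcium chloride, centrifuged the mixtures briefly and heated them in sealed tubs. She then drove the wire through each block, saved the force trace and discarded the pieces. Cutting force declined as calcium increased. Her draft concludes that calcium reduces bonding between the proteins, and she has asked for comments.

The discarded pieces held evidence that this conclusion needs. Wire cutting, like crushing, breaks the material, and the force drops wherever the wire meets a hole. Calcium may have lightly gelled the raw mixtures, keeping air in place during centrifugation. Cooking would enlarge those pockets, making the calcium blocks easier to cut even with an equally strong network.

She should remake the blocks and photograph the exposed faces after every cut. She should also measure the storage modulus of matching discs with a roughened plate at 1 rad/s, at a strain shown by a sweep to be in the linear range. That measurement is generally less sensitive to holes.

Falling force with a steady modulus and increasingly pitted faces points toward defects. Falling force and modulus in blocks without visible holes would support a weaker network, although she would need a pH-matched control to credit calcium itself.

Photographs cannot exclude coarse aggregation. If pits appear, she can try removing air before gently adding calcium, then check whether they diminish and cutting force recovers.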